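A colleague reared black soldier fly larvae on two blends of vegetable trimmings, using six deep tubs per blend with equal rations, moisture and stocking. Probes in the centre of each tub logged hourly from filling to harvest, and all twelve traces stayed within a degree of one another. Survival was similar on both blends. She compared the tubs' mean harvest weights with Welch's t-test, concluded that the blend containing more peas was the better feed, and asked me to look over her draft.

Her analysis is appropriate. The thing to check in a bulk feeding comparison is whether the substrates warmed differently along the way. One may heat early and another late, exposing larvae to very different temperatures even though the room is shared and the last readings agree. When that happens, or when nobody measured, a weight gap cannot be assigned to nutrition alone.

Her probes settle the matter. They sat in the cores, covered every tub and ran for the entire rearing period, and the traces stayed together. Whatever warming occurred was common to both blends, so unequal heating does not explain her result. She has no need for a cooled repeat or a temperature term in the model.

She was also right to treat the tub as the replicate, and similar survival makes it unlikely that one group simply had more food per larva. I advised her to give the weight difference with its confidence interval and submit the conclusion as written: under these conditions, the pea-rich blend was the better feed.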